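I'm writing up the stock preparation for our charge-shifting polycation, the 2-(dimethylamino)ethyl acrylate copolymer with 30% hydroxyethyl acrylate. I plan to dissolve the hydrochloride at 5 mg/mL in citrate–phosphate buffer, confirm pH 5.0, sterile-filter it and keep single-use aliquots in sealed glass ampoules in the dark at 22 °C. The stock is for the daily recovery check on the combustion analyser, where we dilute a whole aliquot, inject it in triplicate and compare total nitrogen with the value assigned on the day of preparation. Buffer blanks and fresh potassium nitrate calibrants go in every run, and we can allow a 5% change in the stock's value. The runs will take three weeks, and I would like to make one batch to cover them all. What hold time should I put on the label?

The ester in the dimethylaminoethyl acrylate units does hydrolyse in water, leaving acrylic acid units on the chain and releasing dimethylaminoethanol. Holding it at pH 5 should slow that considerably, though I would not assume the polymer stays unchanged for three weeks at 22 °C. That would limit the hold time if you needed its charge or binding behaviour, but your check only needs the nitrogen to stay in the ampoule and reach the detector.

Hydrolysis removes none of that nitrogen. The released amine is very soluble and almost entirely protonated at pH 5, so it has little tendency to evaporate, and the sealed glass prevents loss of either amine or water. Combustion should convert both the free and the polymer-bound forms efficiently, so I would not expect a change in their proportions to move the result by anything near 5%.

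The remaining question is whether nitrogen could be left out of the injection. Partial hydrolysis gives a chain with both charges, which can encourage aggregation, but the hydroxyethyl acrylate and buffer salts should help keep it dispersed, and you dilute the whole aliquot. Adsorption to glass should be negligible against 5 mg/mL. Any loss on the filter happens before the value is assigned, and sterile filtration with single-use ampoules makes microbial growth unlikely. Your blanks and fresh nitrate calibrants already account for buffer background and daily changes in instrument response.

I am confident that one batch will serve, so go ahead as planned. Label it “Hold time 21 days from preparation, sealed and dark at 22 °C, for total nitrogen recovery checks only.”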